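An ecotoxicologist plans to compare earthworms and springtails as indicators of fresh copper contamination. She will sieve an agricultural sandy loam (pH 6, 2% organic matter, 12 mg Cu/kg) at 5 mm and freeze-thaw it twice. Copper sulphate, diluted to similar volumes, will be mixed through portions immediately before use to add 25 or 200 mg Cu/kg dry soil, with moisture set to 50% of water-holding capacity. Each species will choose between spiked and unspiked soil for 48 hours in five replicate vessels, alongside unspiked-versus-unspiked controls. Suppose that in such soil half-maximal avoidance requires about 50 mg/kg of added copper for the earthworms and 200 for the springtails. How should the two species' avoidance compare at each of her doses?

It helps to picture what each animal meets on entering the vessel. An earthworm presses a wet, chemically sensitive surface against the soil and encounters dissolved copper almost at once. A springtail walks through air-filled pores behind a water-repellent cuticle and has less contact with pore water. Both have ample time to sample the two sides in 48 hours. Copper will be binding to the soil throughout, but it remains fresh contamination, which is the condition you want to study.

I considered whether the animals would actually encounter the intended doses. The native 12 mg/kg is present on both sides, is mostly bound, and is already allowed for in thresholds expressed as added copper in such soil. Patchy spiking could offer refuges, but it would have to leave sizeable, nearly clean pockets to blur an eightfold dose difference. Mixing similar volumes of solution through sieved soil makes that unlikely, and matched moisture removes a competing cue.

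The other concern is that worms entering the high dose might be disabled before they could leave. Although 200 mg/kg is four times their half-maximal avoidance level, it is generally below acutely lethal levels in a soil like this, and irritation should prompt withdrawal well before incapacitation.

You should therefore expect earthworms to avoid more strongly at both doses. As a rough illustration, assuming curves with Hill slopes of one to two and maxima near 100%, 25 mg/kg would give 20–35% net avoidance in earthworms and 0–10% in springtails. That difference may be hard to resolve with five vessels. At 200 mg/kg, earthworms should show roughly 80–95% avoidance and springtails about 50%, the latter meaning three quarters of them in unspiked soil. The high dose should give the clearer separation, with earthworms the more sensitive indicator.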